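When I disable something to see whether it matters, I may disable its supporting machinery too, and then overrate it.

My first example is phospholipase D1. Putting alanine in place of one serine prevents phosphorylation there, but reportedly kills resting activity as well, and nobody knows why. Glutamine prevents the modification and leaves resting activity alone, so it gives a fair measure of what the phosphate adds.

My second is a simulated neural network. Shuffling its trained connections erases learned wiring, but can also leave some neurons short of inhibition, probably destabilising activity. A random network with the trained balance of excitation and inhibition can perform nearly as well as the trained one. These cases share a logic: the cruder intervention exaggerates.

This brings me to next month's cloning.

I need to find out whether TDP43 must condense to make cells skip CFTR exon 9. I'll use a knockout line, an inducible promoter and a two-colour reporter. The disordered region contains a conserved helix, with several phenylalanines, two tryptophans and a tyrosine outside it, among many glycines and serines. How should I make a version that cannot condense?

Aromatics drive condensation here, so they are the target. Removing all those outside the helix would be my alanine, or my shuffle. It would take away more than condensation, skipping would collapse, and I would announce a requirement that I hadn't tested. I need the counterpart of glutamine, although neither example says what that is.

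For TDP43 the answer is known. The two tryptophans support skipping in some unexplained way that the helix cannot replace, and droplets form without them. Changing the phenylalanines alone to serine prevents condensation and barely reduces skipping.

I'll make that change throughout the C-terminal disordered segments and leave the tryptophans, tyrosine and helix untouched. I'll check that purified full-length mutant stays soluble at 8 micromolar, above the roughly 5 found in cells, and repeat with RNA, which can restore slight condensation. Then I'll compare its skipping with wild type at matched expression.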